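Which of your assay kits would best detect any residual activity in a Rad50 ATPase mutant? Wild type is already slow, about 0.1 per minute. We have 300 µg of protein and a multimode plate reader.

I don't supply kits myself, but I'd choose Promega's ADP-Glo, read in luminescence mode. It suits small volumes and long incubations, and can detect around 1% ATP conversion.

I'd start with these conditions:

- Use 5 µL reactions in triplicate with 5 µM mutant. For a 150 kDa Rad50, that is about 4 µg each, so you have enough for roughly 80.
- Add 100 µM of the kit's ultrapure ATP and 5 mM magnesium chloride, since ordinary ATP contains enough ADP to hide a weak signal. Include Mre11 and linear double-stranded DNA if possible, plus Nbs1 for the human protein, to stimulate turnover.
- Incubate for 0, 1, 2 and 4 hours in sealed PCR tubes at your usual temperature. Stagger the starts so they finish together, then develop in a white, low-volume 384-well plate.
- Run wild type at about 0.5 µM, along with no-enzyme blanks and ADP/ATP standards in the same buffer.

If wild type manages 0.1 per minute under these conditions, a mutant with 1% activity will make about 1.2 µM ADP in four hours, which is near the practical limit. Before using any mutant, dilute wild type to 10%, 3% and 1% of the planned mutant concentration to see what you can resolve. Try 1 mM ATP as well if the mutation could weaken binding.

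Your main risk is a contaminating ATPase, because a trace of chaperone can outpace Rad50. Check that any activity follows the Rad50 peak on gel filtration, and compare it with an identically purified catalytically dead control.

Malachite green is cheaper and adequate if you expect 10% activity or more, although it uses more protein and needs phosphate-free buffers. I'd skip NADH-coupled assays, where drift would rival your signal. Below about 1%, switch to alpha-labelled ATP and thin-layer chromatography with enzyme in excess. Denature the sample to count bound ADP too, since a mutant that split one ATP and kept the products could look dead in the plate assay. Report a negative result as an upper limit.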